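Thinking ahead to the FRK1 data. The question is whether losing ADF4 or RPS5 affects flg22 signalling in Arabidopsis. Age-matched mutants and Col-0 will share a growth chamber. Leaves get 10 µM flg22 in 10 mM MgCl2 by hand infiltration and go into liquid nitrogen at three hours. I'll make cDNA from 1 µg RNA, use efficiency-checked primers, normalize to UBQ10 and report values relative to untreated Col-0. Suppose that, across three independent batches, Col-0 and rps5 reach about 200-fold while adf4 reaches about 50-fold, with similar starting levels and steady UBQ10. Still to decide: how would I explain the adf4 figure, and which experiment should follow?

Your reference is untreated tissue, so the induction includes any response to infiltration itself. Could adf4 simply react less to handling? Buffer infiltration can raise FRK1, but it would have to supply roughly 150 of the 200-fold to explain this gap additively. That is unlikely beside a saturating flg22 dose. Similar baselines and steady UBQ10 also make a normalization artefact unlikely.

A more real limit is the single time point, since a delayed or shorter response could look like a smaller one. That would change the mechanism, but it would still be an altered response.

I would read the result as adf4 accumulating about a quarter of the normal FRK1 transcript at three hours, suggesting that ADF4, perhaps through actin turnover, is needed for a full flg22 response. RPS5 is dispensable for this readout, so reduced RPS5 function would not explain the adf4 defect. Next, test whether an ADF4 transgene restores induction, comparing Col-0, adf4 and the complemented line at one, three and six hours, with buffer-infiltrated leaves alongside. Collect samples at 5 to 30 minutes for MPK3/6 phosphorylation too. Reduced activation would point to FLS2 or early signalling, while normal activation would point downstream or to a parallel branch.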